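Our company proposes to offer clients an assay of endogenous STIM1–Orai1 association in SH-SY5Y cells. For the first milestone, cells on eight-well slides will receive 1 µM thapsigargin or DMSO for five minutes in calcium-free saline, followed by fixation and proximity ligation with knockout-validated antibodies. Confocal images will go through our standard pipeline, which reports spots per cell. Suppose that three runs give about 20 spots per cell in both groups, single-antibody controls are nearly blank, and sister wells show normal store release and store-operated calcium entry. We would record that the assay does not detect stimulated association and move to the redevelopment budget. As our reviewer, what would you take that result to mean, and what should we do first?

Both groups pass through the same saline, fixation, antibodies and analysis, so equal counts could reflect either equal association or a shared limit on measurement. Failed stimulation is unlikely, because sister wells release their stores and show calcium entry. Calcium-free saline might activate the DMSO group, but five minutes is brief, and normal release argues against already empty stores. Knockout validation and nearly blank single-antibody controls make nonspecific signal an unattractive explanation, although some resting spots may represent chance proximity.

The groups do differ in something besides the amount of association, namely its spatial arrangement. At rest, STIM1 and Orai1 are dispersed. After depletion, they crowd into a limited number of ER–plasma membrane junctions, each a few hundred nanometres across. A ligation product approaches a micrometre in apparent diameter, so several products at one junction, or at neighbouring junctions, merge into one object. A spot counter could therefore score twenty isolated products and twenty clusters identically, although results differ between laboratories, and some do see counts rise after depletion. Neither the controls nor three repeat runs would reveal this.

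Merging should leave brighter or larger spots and more total fluorescence per cell, although crowding of the probes may make the increase less than proportional. Epitope masking within the assembled complex could also flatten the counts, and would be a real chemistry failure, but it predicts no such gain. The information needed to separate these readings is already in the images, and the pipeline has discarded it.

The result shows only that spot number is unchanged. There is a substantial, unproven risk that counting has hidden a real increase by merging clustered signals. Before recording failure or drawing on the redevelopment budget, reanalyse the existing images for background-subtracted, integrated ligation fluorescence per cell, comparing treatments within each run and using only unsaturated images acquired at matched settings.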